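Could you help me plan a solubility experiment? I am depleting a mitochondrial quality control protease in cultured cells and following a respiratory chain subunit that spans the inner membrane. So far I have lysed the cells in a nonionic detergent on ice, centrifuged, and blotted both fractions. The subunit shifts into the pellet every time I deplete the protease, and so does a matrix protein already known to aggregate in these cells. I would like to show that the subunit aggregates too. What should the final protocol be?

Written up now, your result could label the subunit an aggregate when it is merely harder to extract. Two proteins can share a pellet for different reasons. A membrane subunit may be largely freed by brief sonication in the same detergent, whereas an aggregated matrix protein still sediments. At present you can claim only reduced extractability, so build the experiment around that comparison.

1. Bring control and depleted cells to about 2 mg/mL protein in buffered saline containing protease inhibitors and a single detergent. Thirty minutes on ice in 1.5% dodecyl maltoside is suitable.
2. Reserve an input aliquot and make two equal portions of each extract. **Sonicate one portion before it is centrifuged.** Begin with eight pulses of 5 seconds, keeping it on ice and free of froth. Treating the pellet afterward in denaturant will not answer the question.
3. Centrifuge all portions together for 20 minutes at 20,000 × g and 4°C, and collect the supernatants.
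4. Rinse each pellet twice in PBS, restore the portion's starting volume with buffered 8 M urea and 1% SDS, and mix vigorously for an hour.
5. Load equal volumes and divide the pellet signal by the sum of pellet and supernatant. Confirm recovery against the input, and report any change in total amount separately.

Tune your instrument so that your known aggregate stays pelleted in depleted cells while SOD2 and an unaffected membrane protein such as VDAC come into solution. When in doubt, raise the pulse count until your subunit's value stops changing and those controls still behave. Support for the effect is narrow, so there is no correction factor you could borrow.

An excess over control that withstands sonication supports your claim. If it is released while the matrix aggregate remains, describe it as detergent-insoluble but sonication-sensitive. Show the untreated portions too, since the released material could be either weak assemblies or incompletely extracted membrane.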